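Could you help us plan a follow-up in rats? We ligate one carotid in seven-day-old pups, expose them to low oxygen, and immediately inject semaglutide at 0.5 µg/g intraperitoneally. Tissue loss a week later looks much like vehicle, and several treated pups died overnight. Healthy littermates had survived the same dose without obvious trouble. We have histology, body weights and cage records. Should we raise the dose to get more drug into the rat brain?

Your tolerability check used healthy pups, while the deaths occurred in injured ones. In neonatal mice after hypoxia-ischaemia, this dose can cause hypoglycaemia that starts within half an hour and lasts a day or more. Low glucose worsens brain injury, so it could be cancelling a real benefit. More drug could make that worse.

I would proceed in this order.

1. Measure blood glucose in injured rats given drug or vehicle, before injection and at 30 minutes, 2 hours and 24 hours. This matters most.
2. Tally deaths by arm from your cage records. If you assigned dead pups maximal damage, show survivors separately as well.
3. If glucose drops, give oral glucose, starting at 2 mg/g. Measure again to see whether it has recovered and whether more is needed.
4. Try single semaglutide injections across roughly 0.1–0.5 µg/g, since the drug is long-acting. Keep a dose that protects with normal glucose and no extra deaths. Any comparator drug needs its own titration.
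5. Before concluding that brain entry is poor, assay brain cAMP at 30 minutes as an indirect sign of engagement. Subcutaneous dosing is no dependable fix, because it can lower glucose too.
6. Run six arms: vehicle, 0.5 µg/g and your lower dose, each with and without glucose. If 0.5 µg/g plus glucose beats vehicle plus glucose while the unsupplemented dose still fails, that supports masking.
7. Take temperatures after pups rejoin the dam, since cooling by the drug could inflate its benefit.

The evidence is thin, comes from one mouse strain, and does not separate the effect of lowering the dose from that of adding glucose. These amounts are therefore only starting points for rats. If your injured pups maintain normal glucose, turn to drug exposure, treatment timing and statistical power.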